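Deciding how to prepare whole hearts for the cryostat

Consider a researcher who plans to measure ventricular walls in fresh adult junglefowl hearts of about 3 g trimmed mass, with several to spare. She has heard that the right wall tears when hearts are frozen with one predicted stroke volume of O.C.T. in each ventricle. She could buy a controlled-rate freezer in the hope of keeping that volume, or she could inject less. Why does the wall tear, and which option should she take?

The rupture is known from work at the bench, but its cause has not been demonstrated. One possibility is that the medium expands while the freezing wall stiffens. Another is that injection has already overstretched the ventricle, in which case a different freezer might achieve nothing.

She should inject less. A whole stroke volume can be expected to rupture the right wall despite seeming physiological, whereas half gives well-defined chambers and two measurable walls in hearts like hers. That choice does not depend on either explanation being right.

To prepare a heart, rinse it with 0.9% NaCl and stop it in diastole using a cold pH 7.4 solution containing 100 mM KCl, 40 mM NaCl, 10.1 mM Na₂HPO₄, 1.8 mM K₂HPO₄ and 2 mM CaCl₂. Cut off the fat, atria and outflow tract no later than six hours after death. Blot what remains and record its mass, M, to the nearest 0.01 g.

Calculate stroke volume in millilitres as 0.175 × M^1.05, and deliver half of it into each ventricle. At 3 g, the injection is about 0.28 mL. Set the long axis straight to prevent oblique cuts, and freeze.

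Advance through the heart in transverse steps of 500 micrometres, photographing it on the holder with a scale. Of the sections showing the right atrioventricular valve, keep the consecutive pair nearest the apex. In both, take the mean of ten measurements spread over each free wall. For comparisons across sizes, divide by the equivalent diameter, 2 × √(A/π), where A is the whole section's area.

The spares should be processed first, with the right wall examined on either side of freezing and cutting. Damage before freezing calls for a smaller injection and a look at the dissection. For damage found only later, a lower volume is the first adjustment. Collapsed chambers should be checked for leaks before receiving more. With sound walls and open cavities at the half fill, she should use it for the whole series and keep her present freezer.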